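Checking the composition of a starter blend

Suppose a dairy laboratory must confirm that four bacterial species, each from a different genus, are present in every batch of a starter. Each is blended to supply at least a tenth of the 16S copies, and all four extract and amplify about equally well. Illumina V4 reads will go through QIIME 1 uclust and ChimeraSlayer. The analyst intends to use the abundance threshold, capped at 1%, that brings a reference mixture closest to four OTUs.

Every organism of interest should sit at least tenfold above the highest permitted threshold. Tuning a cutoff to a mock causes trouble when scarce members matter, as in a richness survey. This pipeline can generate many surplus OTUs, and cutting hard enough to hide them can also remove real organisms. Here the targets are known, plentiful and readily amplified, and nothing rare is being counted. Set the threshold on the reference mixture, apply it to every batch, and match the surviving OTUs to the four species. The laboratory should proceed as intended.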